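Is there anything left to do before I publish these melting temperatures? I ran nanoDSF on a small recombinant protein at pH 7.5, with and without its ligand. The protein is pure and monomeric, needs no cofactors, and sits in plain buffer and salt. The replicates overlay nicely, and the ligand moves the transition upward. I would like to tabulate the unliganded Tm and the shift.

A Tm describes the protein together with whatever is bound to it. Ordinary proteins can pick up metals such as zinc during preparation, and the resulting stabilization can be perfectly reproducible. Your ligand could also bring in metal that contributes to the shift. Nobody can tell from your curves, and the frequency of this problem is uncertain, so test it.

Keep half your stock as it is. Equilibrate washed Chelex in buffer until its pH settles, then gently mix protein, buffer and ligand, each separately, with roughly 50 mg/mL for an hour. Transfer the liquids to metal-free plastic and verify pH and protein concentration. Run matched triplicates of treated and untreated protein, each with and without ligand.

If treatment lowers Tm beyond replicate noise, see whether 1 mM EDTA agrees and whether retreatment leaves Tm steady. Then add back about one equivalent of the suspected metal, since a rebound argues against protein damage.

Tabulate the treated Tm, subtract it from the treated value with ligand, and describe the treatment. Until then, label your numbers "as purified".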